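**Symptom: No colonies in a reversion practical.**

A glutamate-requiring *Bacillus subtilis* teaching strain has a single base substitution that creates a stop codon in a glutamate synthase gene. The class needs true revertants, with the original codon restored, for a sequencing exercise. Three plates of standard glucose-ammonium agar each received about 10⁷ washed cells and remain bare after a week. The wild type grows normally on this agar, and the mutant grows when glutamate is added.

**Likely cause:** Too few cells were plated. Empty plates call for extra ammonium when growth depends on an inefficient substitute for a missing pathway. A true revertant regains the native enzyme, which already works well on this agar. However, one particular base change is rare enough to be missed among thirty million cells.

**Remedy:** Keep the recipe. Grow several independent cultures with glutamate, wash and concentrate them, and spread 10¹⁰ to 10¹¹ cells in total over many plates. Restreak any colonies and sequence the codon.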